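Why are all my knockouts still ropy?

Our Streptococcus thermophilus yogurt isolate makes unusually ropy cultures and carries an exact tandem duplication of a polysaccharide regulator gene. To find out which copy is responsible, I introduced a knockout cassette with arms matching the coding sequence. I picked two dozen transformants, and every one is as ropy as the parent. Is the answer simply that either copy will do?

You may have knocked out the same copy two dozen times. Recovery can strongly favor one of two identical repeats, sparing the one behind the trait. Locate each cassette by PCR, using a primer past the insertion together with an outside primer for the first repeat or a junction primer for the second, and check that the duplication persists. Compare both mutants if you find them. Otherwise, the missing copy remains untested. Compare junction and native promoter reporters for indirect evidence, and try disrupting it with a position-specific homology arm.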